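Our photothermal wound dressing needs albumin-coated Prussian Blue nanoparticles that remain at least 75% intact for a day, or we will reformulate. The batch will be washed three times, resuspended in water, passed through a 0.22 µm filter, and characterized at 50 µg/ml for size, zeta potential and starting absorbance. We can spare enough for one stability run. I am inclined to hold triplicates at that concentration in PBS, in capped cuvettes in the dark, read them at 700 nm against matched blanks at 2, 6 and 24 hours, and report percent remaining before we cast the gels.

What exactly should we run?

My concern is whether a pass in PBS would hold on a wound. At 50 µg/ml you have at most about 0.23 mM ferric iron, and complete hydrolysis would consume roughly 0.7 mM hydroxide. That would move PBS by only about 0.2 pH units, so buffer exhaustion should not hide much decay. Settling also looks minor, since a 100 nm particle falls less than a millimetre a day and albumin should limit clumping in salt.

The gap between cuvette and wound is larger. Hydroxide attacks the lattice, and exudate can reach pH 8, with four times the hydroxide of PBS. It may also carry around 0.1 mM citrate and tens of micromolar transferrin, together comparable to the 0.06 mM of iron whose loss would take you to your limit. You give no temperature, but a bench is some 15 degrees cooler than the body, plausibly slowing decay two- or threefold. I cannot say how much the coating protects, yet a mere tripling of the rate turns a comfortable 90% remaining into a failing 73%.

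I would spend the one run in 50% serum buffered to pH 8 with 50 mM HEPES, and hold it at 37 °C. Keep your concentration, triplicates, dark capped cuvettes and time points, reading against blanks of that medium and taking each cuvette's absorbance just after mixing as 100%. Cast the gels if all three retain at least 75% at 24 hours, and otherwise reformulate.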